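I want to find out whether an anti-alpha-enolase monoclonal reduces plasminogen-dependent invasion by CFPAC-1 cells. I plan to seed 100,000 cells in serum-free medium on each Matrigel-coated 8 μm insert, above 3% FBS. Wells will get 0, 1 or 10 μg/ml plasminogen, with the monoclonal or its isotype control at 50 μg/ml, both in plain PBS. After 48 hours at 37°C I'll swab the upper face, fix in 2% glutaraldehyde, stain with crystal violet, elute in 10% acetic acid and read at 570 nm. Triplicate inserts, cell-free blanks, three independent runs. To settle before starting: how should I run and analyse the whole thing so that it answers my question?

The question is whether the antibody shrinks the boost that plasminogen gives, so the key comparison is the fold increase over zero added plasminogen within each antibody group.

Crystal violet measures cell mass, so could slower growth pass for reduced invasion? Cells seeded without serum above 3% FBS will probably double roughly once at most in 48 hours, which limits the room for that. More importantly, the antibody is also present in the wells without added plasminogen. If it left 20% fewer cells throughout, both readings would fall by about 20% and their ratio would stay the same. To mislead, it would have to slow growth substantially and only when plasminogen was added, which is unlikely here. The design already covers this.

Run all six conditions in every experiment from one cell suspension, using one Matrigel lot and equal PBS volumes. Preincubate cells with the monoclonal or isotype for about 30 minutes, then add plasminogen and seed, leaving the antibody in throughout. Swab, stain and wash all inserts alike, elute in a fixed volume, and keep absorbances within the linear range.

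Subtract the cell-free blanks and average each triplicate, giving one value per condition per run, so n is three. Log-transform these values and fit antibody, plasminogen dose and their interaction, with run as a block. Make 10 μg/ml the primary comparison and use 1 μg/ml as supporting evidence. Plot each run, including its baseline readings.

Finally, divide the fold increase with the monoclonal by that with the isotype, and report this ratio with its 95% confidence interval. Go ahead as planned: if plasminogen raises invasion in the isotype wells and the ratio is convincingly below one, the monoclonal reduces plasminogen-dependent invasion.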